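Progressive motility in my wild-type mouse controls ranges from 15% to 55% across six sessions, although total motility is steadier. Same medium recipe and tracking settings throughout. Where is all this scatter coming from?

Most likely it comes from handling differences that change how fast or straight the sperm swim. Steady total motility suggests they're surviving, and a modest speed change can push many across the progressive cutoff. I'd check these in order:

- Temperature may vary on the slide. Warm the stage for 30 minutes, prewarm slides and tips, and verify 37°C with a probe.
- Time since collection matters because capacitation makes tracks less straight. Fix the swim-out at ten minutes and record at a set time afterwards.
- The same recipe can give different pH. Equilibrate bicarbonate medium overnight in CO2, limit bench time and stick to one BSA lot.
- Loading affects drift, sticking and collisions. Use one chamber depth, ideally 80 to 100 µm, at about 2 million/ml.
- Males differ, so match their age, strain and mating history.

Start with your existing tracks. Lower VCL on bad days suggests cooling, while maintained or higher VCL with lower straightness suggests capacitation or sticking, which the videos will distinguish.

Then load one sample three times each at 10, 30 and 60 minutes. Disagreement between replicates implicates loading, and a trend implicates timing or pH. If both are tight, compare several males on one day. Whatever scatter remains, run controls alongside mutants every session and include session in the analysis.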